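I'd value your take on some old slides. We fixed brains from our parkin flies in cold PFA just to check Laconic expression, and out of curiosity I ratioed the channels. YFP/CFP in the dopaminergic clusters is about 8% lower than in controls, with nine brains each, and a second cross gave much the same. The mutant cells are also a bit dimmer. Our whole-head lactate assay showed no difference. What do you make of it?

It could be real, and I'd follow it up. Laconic can retain relative differences after brief cold fixation, possibly because its conformation is preserved. Lower YFP/CFP means higher lactate, which fits parkin loss. A whole-head assay would miss a change in so few neurons.

The dimness is my main concern, because background or autofluorescence can shift ratios in faint cells. Subtract local background, plot ratio against brightness, and compare cells of similar intensity, keeping brains as your replicates. If the gap disappears, it's probably an artifact. Check too that both genotypes were fixed, mounted and stored alike.

If it holds, validate the fixed readout, which is less certain outside the mushroom body and on old slides. Incubate control brains in 0 or 40 mM lactate, then fix for 30 to 45 minutes in ice-cold 4% PFA alongside fresh brains of both genotypes. If lactate lowers YFP/CFP and your gap repeats, your slides become credible evidence. Add a nonbinding sensor to catch pH or maturation effects, and image live if doubt remains.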